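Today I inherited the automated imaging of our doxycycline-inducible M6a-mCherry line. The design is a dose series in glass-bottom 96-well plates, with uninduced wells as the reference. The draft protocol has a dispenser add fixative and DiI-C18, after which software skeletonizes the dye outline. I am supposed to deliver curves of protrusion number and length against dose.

The software can only follow what is labeled. Higher doses should produce more thin tubules, and those are the structures DiI may fail to fill. Perfectly uniform dispensing could still give me an artificially flat curve.

I will skeletonize mCherry instead. Uninduced wells have little tag to trace, so I need a companion line expressing a non-tubulating surface membrane protein with mCherry, taken through the same doses.

If the pipeline needs one stain across all wells, NBD-C6-sphingomyelin suits my red tags and shows tips better. I would apply 5 µM in PBS to fixed cells for 1–3 hours at room temperature, then rinse gently without detergent. Support for this dye is only qualitative, so I will check its counts and lengths against mCherry.

Agreement between channels will not clear the fixative, though, because a lost tubule vanishes from both. I will image mCherry in pilot wells of both lines before and after fixation. If protrusions become fewer or shorter, the plates will be read live with brief, gentle exposures.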